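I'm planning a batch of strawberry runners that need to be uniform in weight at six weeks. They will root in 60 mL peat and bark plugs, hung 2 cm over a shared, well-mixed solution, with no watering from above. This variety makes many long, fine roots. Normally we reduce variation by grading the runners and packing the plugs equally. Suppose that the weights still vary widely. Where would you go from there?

I would examine the part of the setup that each plant builds for itself, which is its connection to the liquid. When wet threads cross an air space, some hang apart and others are drawn into a cord. A cord contains capillary channels that lift water, so identically prepared units can end up with quite different water supplies.

Here, plugs over corded roots could be nearly saturated and short of air, while their neighbours dry out. You might blame the runners and discard good stock through ever stricter grading, with that difference untouched.

In chrysanthemums, a bundle of only three roots spanning 1–2 cm can maintain more than 70% water by volume in peat, whereas a pot whose roots have yet to cross may hold under 30%. Strawberries may behave similarly. Whether this causes uneven growth is less certain, because its effect hasn't been separated from that of compaction.

Keep packing the plugs equally, and view the roots where they hang, as raising a plant can make a bundle. Sort the plants into those with no roots in solution, those with separate roots and those with an unbroken wet bundle. Compare plant weights between groups, and oven-dry plugs from each, taking percent water as 100 × grams lost / 60. Finally, part the bundles beneath a few spare plants, whose plugs should dry relative to the rest if the roots were wetting them.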